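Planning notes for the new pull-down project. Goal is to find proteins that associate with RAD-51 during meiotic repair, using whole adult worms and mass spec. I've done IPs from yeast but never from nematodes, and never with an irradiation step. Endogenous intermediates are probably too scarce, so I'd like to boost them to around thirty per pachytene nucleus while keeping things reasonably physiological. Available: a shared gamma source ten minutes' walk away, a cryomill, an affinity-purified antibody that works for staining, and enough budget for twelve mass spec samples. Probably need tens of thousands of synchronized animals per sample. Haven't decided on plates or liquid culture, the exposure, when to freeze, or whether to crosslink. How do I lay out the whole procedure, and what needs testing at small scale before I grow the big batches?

I'll start with plate-grown young adults given about 35 Gy, frozen one hour later, and use a native IP. By then, mid-pachytene nuclei gain roughly 0.7 foci per Gy over a baseline near five, well below what break yields predict. I'll stay well under 60 Gy, where foci can lose their normal bias toward chromosome arms. Rich plates seeded with NA22 avoid the stresses of liquid culture, and about 50,000 bleach-synchronized worms per sample is a reasonable start.

The dose response varies between labs, so first I need a staining pilot with 0, 20, 30, 40 and 50 Gy at one, two and four hours, taking the lowest dose that gives about thirty foci in mid-pachytene. Mock samples make the same walk. After recovery on food at 20°C, I'll wash the worms, drip them into liquid nitrogen and cryomill.

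Lysis will be in 50 mM HEPES pH 7.5, 150 mM KCl, 2 mM magnesium chloride, 10% glycerol and 0.1% NP-40, with protease and phosphatase inhibitors plus Benzonase. I'll bind for two hours at 4°C with 5 to 10 µg of bead-coupled antibody, finish with detergent-free washes and digest on the beads.

Before scaling up, I'll blot input, pellet, unbound and eluate from 10,000 worms, because staining antibodies don't always precipitate. Poor capture means trying a validated tagged strain, while losing a known partner such as BRC-2 means testing 0.5% formaldehyde for ten minutes.

The twelve samples cover triplicates of irradiated, unirradiated, irradiated IgG and irradiated germline-depleted glp-4 (raised at 25°C). Hits could still come from mitotic germ cells or embryos, so I'll confirm pachytene localization in unirradiated gonads.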